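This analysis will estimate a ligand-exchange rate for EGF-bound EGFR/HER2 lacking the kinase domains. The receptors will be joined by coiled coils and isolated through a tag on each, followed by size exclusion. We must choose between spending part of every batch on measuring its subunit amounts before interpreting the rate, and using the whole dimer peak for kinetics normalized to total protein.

We will measure subunit amounts. This purification can leave EGFR homodimers, sometimes about one dimer particle in two by cryo-EM, and total protein cannot distinguish them.

Quantitative mass spectrometry will give each batch's molar ratio R of EGFR to HER2. For a pool containing just the two dimers, the heterodimer share is f = 2/(R + 1). EGFR homodimer will be assayed under identical conditions. Assuming independent contributions, we will report [k_pool − (1 − f) × k_homodimer]/f, using initial rates per dimer. Any batch lacking these measurements will be reported as preparation activity.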